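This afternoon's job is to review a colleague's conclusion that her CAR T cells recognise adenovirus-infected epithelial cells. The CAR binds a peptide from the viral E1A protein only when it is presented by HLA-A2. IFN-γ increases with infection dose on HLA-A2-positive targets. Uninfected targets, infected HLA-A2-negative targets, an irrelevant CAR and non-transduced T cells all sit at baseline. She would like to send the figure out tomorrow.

Could free virus be stimulating the T cells directly? That worries me when a CAR binds something exposed on virions, such as an envelope protein, because particles then increase along with infected cells. Her CAR needs a peptide held in HLA-A2. Adenovirus has no envelope and displays no HLA, so its particles offer nothing for this receptor to bind.

I therefore see no need for virion-only wells. The dose response and her controls support recognition of infected cells in the usual way. I'll tell her to send the figure.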